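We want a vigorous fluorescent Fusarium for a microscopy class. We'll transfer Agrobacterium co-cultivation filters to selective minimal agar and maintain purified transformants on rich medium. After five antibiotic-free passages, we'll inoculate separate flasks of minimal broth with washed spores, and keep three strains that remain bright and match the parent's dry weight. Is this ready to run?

Marker instability is the usual concern, but checking brightness after five unselected passages handles it.

Your selection plates do hold a mixed population, and a system that provides an omitted input can hide the need for it. A protein engineered for chemical locking can similarly act locked untreated, probably by forming its own bond. In your case, bacteria and untransformed hyphae may feed nutrient-requiring mutants, so some could well reach your collection.

Those mutants mislead when poor performance counts as a hit, because the screen then concentrates them. You are keeping only strains that reach parental biomass alone in minimal broth. A starving mutant cannot qualify, and you draw no conclusion about why rejects fail.

Go ahead as written: grow the flasks, check fluorescence, weigh the mycelium and keep your three strains.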